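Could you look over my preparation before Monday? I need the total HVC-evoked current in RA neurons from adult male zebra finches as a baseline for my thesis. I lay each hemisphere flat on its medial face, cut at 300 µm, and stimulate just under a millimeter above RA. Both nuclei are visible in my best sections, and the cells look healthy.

Replace the flat mount with a wedge of about 26°, and glue each hemisphere on with its dorsal side down. Seeing both nuclei in one section does not show that the axons stay within it, and every severed input lowers your total.

The angle is only loosely established, so begin with one half flat and one on the wedge. Judge them by maximal evoked current, confirmed by tripling the stimulus. If the wedge raises that current while single-fiber responses stay similar, adopt it throughout. Otherwise, recheck its direction and try slightly different slopes.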